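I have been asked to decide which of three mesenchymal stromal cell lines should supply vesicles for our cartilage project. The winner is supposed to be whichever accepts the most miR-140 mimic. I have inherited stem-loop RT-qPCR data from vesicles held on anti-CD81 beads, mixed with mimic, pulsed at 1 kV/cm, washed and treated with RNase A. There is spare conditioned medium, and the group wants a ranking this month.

Before ranking anything, I need to know where that mimic sits. Duplex RNA sticks to antibody beads and partly survives cleanup, so a line that leaves more bead surface bare could win without loading well. Extra RNase would help little, and extra washes would cost vesicles. I need a rerun with the beads blocked before they see cargo.

1. I will take up the washed vesicle-beads in half the final volume of electroporation buffer, add poly(A) to 25 µg/mL, and wait 5 minutes at room temperature. This is the step that matters most. Our stem-loop assay lets the carrier stay in.
2. I will top up the buffer and add mimic to 10 ng/µL.
3. Since 1 kV/cm may load poorly, each line gets 0, 1 and 3 kV/cm, meaning 0, 200 and 600 V across 0.2 cm. I will keep pulses short and check plain buffer for arcing.
4. Samples go straight into 5 mM EDTA, then onto ice for 45 minutes.
5. I will wash once on the magnet with 200 µg/mL RNase A in Tris-EDTA, then rotate in fresh solution for 20 minutes at room temperature.
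6. I will extract half fresh and freeze half in that solution at −20 °C for three days. Freezing cuts background but can cost about half the U6 reference, so I want to see both.
7. For matching blocking and storage, enrichment is E_mimic^ΔCt_mimic / E_U6^ΔCt_U6, with E the amplification factor per cycle and ΔCt unpulsed minus pulsed.

I will trust a ranking only if unpulsed signal falls relative to an unblocked aliquot and enrichment climbs with field. Vesicle-free beads, normalised to a spike-in, will show adsorption, though they exaggerate it. Detergent plus nuclease should destroy encapsulated mimic, so surviving signal would suggest aggregates or bead-bound RNA.

These settings come from a single system and may need adjusting. Elution and delivery to chondrocytes will need their own tests.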